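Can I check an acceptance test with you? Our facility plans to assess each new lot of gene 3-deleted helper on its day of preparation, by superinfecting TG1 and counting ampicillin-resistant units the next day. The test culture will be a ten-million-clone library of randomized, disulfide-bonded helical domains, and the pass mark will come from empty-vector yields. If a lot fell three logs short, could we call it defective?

Decay in storage would be most people's first thought, but you're testing the lots fresh.

The difficulty is that your test material can influence the score: it's a heterogeneous population able to reinfect itself, judged against a uniform, harmless one. Should a few members be detrimental and transmissible, output could sink however good the reagent under test.

Here, phagemids bearing harmful domains might spread among the piliated TG1. The mechanism remains conjecture, but superinfection of such a library can fall several logs short with helper that works well on empty vector. You would risk rejecting one sound lot after another.

Judge each lot on the empty vector. If that passes while the library fails, keep the helper and change the library's production host to an F-negative one. Put the helper genome into DH5alpha as DNA, make those cells electrocompetent, and electroporate the purified library plasmids, aiming for 30 million transformants. An overnight culture at 32°C, with 50 µg/mL ampicillin and 70 µg/mL kanamycin, should reach 10^10 to 10^11 units per mL. For that library, use TG1 only for cloning, recovery and counting.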